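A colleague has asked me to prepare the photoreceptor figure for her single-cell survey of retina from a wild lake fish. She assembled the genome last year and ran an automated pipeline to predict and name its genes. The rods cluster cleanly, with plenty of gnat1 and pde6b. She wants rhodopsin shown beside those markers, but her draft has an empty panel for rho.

Rods make so much rhodopsin that dropout is a poor explanation. Its counts could sit under an unrelated valid symbol, much as horse tryptase apparently sits under RET, and searching unnamed loci would never reveal that. I will order the rod markers by fold change and pull the predicted proteins for any odd names near the top. Alignment with known fish rod opsins will decide it. I want close homology, about 350 residues and the conserved retinal-binding lysine. Only a match that also follows gnat1 gets relabelled, with its original symbol noted.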